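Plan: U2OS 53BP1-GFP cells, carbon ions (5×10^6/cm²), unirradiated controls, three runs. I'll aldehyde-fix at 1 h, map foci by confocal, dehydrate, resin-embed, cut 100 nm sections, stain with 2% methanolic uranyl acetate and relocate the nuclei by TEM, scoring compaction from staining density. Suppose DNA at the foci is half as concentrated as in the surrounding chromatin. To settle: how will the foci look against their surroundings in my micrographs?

Uranyl acetate is not specific for DNA. It also binds the phosphates of RNA and the carboxyl groups of proteins. Staining would track DNA only if these contributed little or changed in step with it. Neither is safe to assume, since protein and RNA make up most of the nuclear dry mass, and damage sites accumulate repair proteins while suppressing transcription.

As a rough illustration, if DNA supplies a third of the signal, halving it makes a focus only about 17% less dense. Accompanying loss of histones and ribonucleoproteins would lighten it further, while recruited protein would darken it. These contributions could be as large as the DNA effect, and unirradiated controls cannot correct for them because they arise at the damage sites.

The foci will probably look paler than their surroundings, but the twofold DNA difference does not determine by how much, and similar patches could appear with no decompaction at all. To score compaction, I should stain adjacent sections with a DNA-selective method, such as osmium ammine B after acid hydrolysis, and keep uranyl acetate for morphology.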